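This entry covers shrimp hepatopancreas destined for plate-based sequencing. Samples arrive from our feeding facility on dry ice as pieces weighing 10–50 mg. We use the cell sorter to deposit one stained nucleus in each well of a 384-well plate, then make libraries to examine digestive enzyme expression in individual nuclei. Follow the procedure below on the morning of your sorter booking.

1. Chill detergent-free buffer containing 75 mM NaCl, 5 mM Tris-HCl (pH 7.5), 0.5 mM CaCl₂, 11 mM MgCl₂ and 0.01% BSA. **Do not substitute the standard Tween-20 buffer.** Thawing already exposes these nuclei, and detergent can wreck them even with inhibitors present.
2. Submerge the frozen sample in 1 mL on ice, so that nuclei emerge directly into buffer.
3. Mince for one minute, then pipette with a P1000 and a P200 for 30 seconds apiece. Continue immediately, because no lysis incubation is needed.
4. Filter at 40 µm, then 20 µm, since debris can block the nozzle. Rinse through with 1 mL of buffer to recover stragglers.
5. Add 3 mL of wash, made of the same salts plus 40 U/mL RNase inhibitor to protect transcripts. Collect the nuclei at 500 g for five minutes at 4°C, and resuspend in 20 µL of wash per milligram.
6. Check a stained practice sample before committing the others, as these settings have not been optimised. Accept smooth outlines and handle more gently if you see blebs. Disrupt further only if nuclei remain trapped, because overtreatment also lowers yield.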